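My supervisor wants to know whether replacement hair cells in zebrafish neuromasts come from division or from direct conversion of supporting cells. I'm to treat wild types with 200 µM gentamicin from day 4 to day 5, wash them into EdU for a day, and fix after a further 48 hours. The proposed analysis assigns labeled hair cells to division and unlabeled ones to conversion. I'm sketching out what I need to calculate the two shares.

Everything depends on what an unlabeled cell means. With EdU starting only after 24 hours of gentamicin, I should expect to miss some or all of the regenerative rise in labeled hair cells. Regrowth would still occur, and I could credit conversion with cells that came from division. Adding EdU with the drug detects an increase, but might capture only early divisions. I need to choose the window before calculating any shares.

1. I'll set up treated and untreated siblings at 28.5°C for two schedules, with 500 µM EdU either during the exposure or for 24 hours from washout. Each group needs about ten larvae per fixation.
2. After the gentamicin, I'll wash three times and fix a sample from every group. Hair cells that survive the drug will be unlabeled too, and I mustn't call them converted.
3. I'll follow each EdU pulse with 48 hours in plain medium, then fix.
4. Click detection comes next, followed by HCS-1 at 1:100 and 10 minutes in 2 µg/ml DAPI.
5. I'll count labeled hair cells in P1 to P3 through 12 slices at 1 µm spacing, and totals in P1 to P9, averaging per neuromast within each larva. Regrowth is the recovered total minus the group's washout mean. For direct comparison with labeling, I'll use the P1 to P3 totals.
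6. If treated fish have extra labeled hair cells under one schedule only, I'll use that one. If they do under both, I'll repeat with EdU present across both days. If they do under neither, I'll check the kill, the regrowth and the click reaction.

An excess of labeled hair cells will show that division contributes to replacement. A lack of label shows only that I detected no DNA replication in that cell's lineage during the pulse. I'll ask my supervisor for fish for both schedules, report labeled cells as division-derived with the window stated, and list the remaining regrowth as being of unassigned origin.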